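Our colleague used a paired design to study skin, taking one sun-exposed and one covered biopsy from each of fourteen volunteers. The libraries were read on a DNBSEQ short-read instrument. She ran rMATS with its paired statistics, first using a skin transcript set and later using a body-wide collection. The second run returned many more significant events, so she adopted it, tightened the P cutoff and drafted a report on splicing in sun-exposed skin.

Review: The longer list cannot yet be credited to better sensitivity. Pairing controls for differences between people, but on any short-read instrument rMATS still takes event structures from the annotation. Isoforms foreign to skin can bring in real discoveries together with events whose second path is missing. Her tighter cutoff can retain either kind, since it judges only the change in counts.

She should confirm that both runs used identical alignments and that the skin set covers isoforms supported at either biopsy site. She should then join the results by coordinates, permitting swapped path labels, and label the calls unique to the body-wide collection.

The decisive work is checking the two paths one at a time. Each must fit a transcript demonstrated in skin or, failing that, have split reads at all its junctions, with exposed and covered samples combined. Inclusion totals cannot substitute for separate junction counts. New calls that pass should stay.

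The report should give the unsupported proportion of significant calls per annotation at several read minimums. Because this screening lacks formal validation, the main claims need RT-PCR.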